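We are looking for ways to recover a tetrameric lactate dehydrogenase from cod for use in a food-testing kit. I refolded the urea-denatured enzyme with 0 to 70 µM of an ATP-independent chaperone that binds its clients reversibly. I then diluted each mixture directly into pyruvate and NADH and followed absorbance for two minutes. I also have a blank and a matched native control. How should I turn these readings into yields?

Record longer traces first. Bound subunits may be nearly folded, yet chaperone rebinding can delay their assembly in the cuvette, so early slopes increasingly undercount yield as chaperone rises. Follow each reaction until it has clearly stopped accelerating, perhaps 30 to 60 minutes, making sure NADH lasts. Fit each trace's steepest sustained linear decline, then calculate 100 × (sample slope − blank slope)/(native slope − blank slope). The evidence for this lag comes from GAPDH with trigger factor, so check whether yours appears and lengthens with more chaperone.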